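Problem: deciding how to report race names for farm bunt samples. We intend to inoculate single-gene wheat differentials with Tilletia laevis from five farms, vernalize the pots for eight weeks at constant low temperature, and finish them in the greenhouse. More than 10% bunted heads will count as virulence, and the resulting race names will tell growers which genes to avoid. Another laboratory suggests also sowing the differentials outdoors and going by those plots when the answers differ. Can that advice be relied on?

What goes wrong with pots alone: After long, constant cold and greenhouse growth, several differentials can exceed 10% against a spore mixture that they resist in the field. Each such reaction changes the virulence pattern, and so the race name, and warns growers off a useful gene. Resistant and susceptible checks still look right, and a good overall correlation does not rule it out.

How far to trust the advice: Paired sowings will show directly whether your verdicts differ, which cannot be assumed for your samples and regime. Giving the field the final word is a sensible working rule, though less certain. Pots might be revealing a rare virulent race, and a gene that passes at your site could fail elsewhere or later.

What to do:

1. Prepare one spore batch per farm sample, and use it for both settings.

2. Coat seed of each differential and a susceptible control at 0.75 g of spores per 100 g of seed.

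3. Sow part in a local field in autumn, in two randomized blocks with about 140 plants per plot. Put similar numbers through your pot regime.

4. Count every head with at least one bunted spikelet as diseased. Check that the susceptible control is heavily bunted in both settings, since a pass means little otherwise.

5. For each sample, tabulate each differential as passing at 10% or less, or failing above it, in pots and in plots. Examine every pair of verdicts.

6. Where they agree, report the reaction and continue testing that gene in pots.

7. Where only the pots fail, mark the race name as provisional, state the setting behind each reaction, and repeat the field test for a second season.

In the meantime, leave those disputed genes off the growers' avoid list and recommend them in combination with other effective genes.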